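Dear student,

Read a cytometry plot hastily and you'll call every cell that stains for the chemokine CXCL12 a producer. Yet staining permeabilized cells reveals protein caught on the outside as well as protein within, so recipients resemble sources. Whenever a method merges a thing with what clings to it, ownership can be misassigned. Now consider your project.

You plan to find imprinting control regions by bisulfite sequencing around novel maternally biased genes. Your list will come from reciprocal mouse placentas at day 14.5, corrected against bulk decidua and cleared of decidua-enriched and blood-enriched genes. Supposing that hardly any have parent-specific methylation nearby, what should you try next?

Your list assigns ownership too. Trophoblast is the apparent producer, and what clings to it is a sliver of the mother's tissue, supplying only her alleles. Some imprinting is independent of methylation, but you could spend a year on histone marks explaining a bias that trophoblast doesn't have.

Your filters leave this open. The maternal cells touching invasive trophoblast probably contribute too little to bulk decidua for their genes to be flagged or fully subtracted, however well the overall ratio is corrected. So first locate the transcripts in situ. Since both sides may express them, go on to measure alleles in cultured trophoblast from both crosses, and pursue mechanisms only for genes that stay maternal.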